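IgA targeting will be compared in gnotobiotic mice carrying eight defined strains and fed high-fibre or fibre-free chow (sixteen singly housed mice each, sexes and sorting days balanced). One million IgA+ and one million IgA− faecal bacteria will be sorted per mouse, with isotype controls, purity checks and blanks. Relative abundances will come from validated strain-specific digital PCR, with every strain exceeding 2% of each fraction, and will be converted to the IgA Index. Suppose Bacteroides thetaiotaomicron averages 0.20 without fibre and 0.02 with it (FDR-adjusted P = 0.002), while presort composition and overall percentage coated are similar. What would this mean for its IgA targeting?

The IgA Index compares a strain's relative abundance in the coated and uncoated fractions, so it can move without any change in that strain's own coating. Its value depends on abundance, and heavier coating of other strains can displace a strain from the positive fraction. Both possibilities matter in a diet experiment, but here presort composition and overall percentage coated are similar. With the strain's total share and the sizes of both pools fixed, a higher index requires more of its cells to lie in the coated pool. For illustration, a strain forming a fifth of a half-coated community would go from about 52% to 66% coated.

The diets also produce different faecal material, and plant particles or altered bacterial surfaces could affect background staining and sorting. Isotype controls and purity checks address those routes, while debris itself contributes no strain-specific PCR signal. A dietary change in genome copies per cell or extraction efficiency should act largely on both fractions, making it a poor explanation for enrichment in one.

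Measurement noise is similarly unpersuasive. Every strain exceeds 2% of a million sorted cells, giving roughly twenty thousand or more per fraction, so neither pseudocounts nor trace contamination should drive the index. Single housing makes the sixteen mice per diet independent, sexes and sorting days are balanced, and the significance survives correction for multiple comparisons.

What remains is the scope of the word targeting. Fibre withdrawal could alter the antibodies produced, the capsule and other antigens displayed, or the strain's proximity to IgA-rich mucus. Each would be a mechanism for a real change in coating, and none needs to be distinguished to answer the comparison posed.

The result can be read with good confidence as increased IgA targeting of B. thetaiotaomicron on the fibre-free diet. It is coated at about the community average with fibre and preferentially without it, meaning that a larger proportion of its faecal cells carry IgA. The design supports that conclusion as it stands.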